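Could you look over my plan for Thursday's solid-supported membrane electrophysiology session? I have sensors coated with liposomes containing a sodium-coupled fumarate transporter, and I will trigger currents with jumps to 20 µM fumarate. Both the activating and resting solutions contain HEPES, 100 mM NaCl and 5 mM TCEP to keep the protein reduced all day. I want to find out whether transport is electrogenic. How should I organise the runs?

Fix the solutions first, or you may record almost no current and wrongly conclude that transport is electroneutral. TCEP looks too bulky to mimic fumarate, but it is a flexible tricarboxylate, and 5 mM can silence a dicarboxylate transporter. Assume any millimolar additive sharing your substrate's binding groups inhibits until you have checked.

On one sensor, record without reductant, with 5 mM β-mercaptoethanol, with 0.5 and then 5 mM TCEP, and after washout. Keep pH, sodium and potassium identical. Use a condition that preserves the reductant-free current. The evidence covers only one transporter, so let this check decide.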